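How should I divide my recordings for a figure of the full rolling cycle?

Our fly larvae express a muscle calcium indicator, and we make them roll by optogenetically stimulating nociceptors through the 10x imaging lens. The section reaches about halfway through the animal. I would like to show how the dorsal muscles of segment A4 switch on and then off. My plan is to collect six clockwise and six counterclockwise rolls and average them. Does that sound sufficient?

Keep your current trigger for onsets, and activate the Goro command neurons to capture relaxation. Larvae roll toward nociceptive input, so stimulation through the lens leaves the facing muscles contracting into the C-bend about 80% of the time. Balancing rotation directions will not fix that. Goro activation can provide both views, possibly because it bypasses information about stimulus location. Without that line, allow about six rolls per relaxing movie. Sort movies by visible phase before averaging, and check your own proportions, because the evidence for that percentage is thin.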